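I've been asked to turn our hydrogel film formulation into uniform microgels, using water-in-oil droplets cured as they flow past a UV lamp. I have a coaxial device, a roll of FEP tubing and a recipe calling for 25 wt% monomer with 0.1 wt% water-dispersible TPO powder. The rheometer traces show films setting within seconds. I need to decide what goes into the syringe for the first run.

My instinct is to add extra initiator against oxygen. But this powder is 95% Brij 58, so I'd mainly be adding surfactant. That lowers interfacial tension and pushes the nozzle toward jetting. Even the existing loading could wreck the size distribution, and no film trace would show it.

So I'll go downward, testing tenfold dilutions by photorheology and keeping the lowest that sets dependably. If the rheometer is booked, I'll try 0.001 wt% powder. That means a stock of 10 mg in 10 g of water, dosed at 10 mg per gram of aqueous phase.

On paper, dissolved oxygen should defeat so little TPO, but concentrated monomer can cure at this level given time. I'll keep 25 wt% and cut enough tubing for about 20 minutes, or ten film gel times if that is longer.

I don't know where the jetting threshold lies, and our lamp may be weak. I'll check FTIR conversion and measure about 100 particles in oil, wanting a coefficient of variation under 10%. If they're undercured, I'll extend the coil before adding powder.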